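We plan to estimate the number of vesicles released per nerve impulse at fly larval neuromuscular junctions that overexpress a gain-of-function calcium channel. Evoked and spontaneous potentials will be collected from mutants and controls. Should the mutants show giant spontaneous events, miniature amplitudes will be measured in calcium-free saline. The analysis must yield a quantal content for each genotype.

Mini histograms will first be overlaid. Calcium removal can abolish giant events yet leave minis enlarged, possibly through multivesicular release, so their mean may undercount vesicles when used as the divisor.

Matching distributions will justify the ordinary ratio. Enlargement will trigger extra recordings in both genotypes, without TTX, with calcium reduced until most stimuli fail. The first amplitude peak above the failures will estimate quantal size. This approach is workable but not proven better. If that peak is normal and smaller than the mean mini, we will try dividing summation-corrected responses at working calcium by it.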